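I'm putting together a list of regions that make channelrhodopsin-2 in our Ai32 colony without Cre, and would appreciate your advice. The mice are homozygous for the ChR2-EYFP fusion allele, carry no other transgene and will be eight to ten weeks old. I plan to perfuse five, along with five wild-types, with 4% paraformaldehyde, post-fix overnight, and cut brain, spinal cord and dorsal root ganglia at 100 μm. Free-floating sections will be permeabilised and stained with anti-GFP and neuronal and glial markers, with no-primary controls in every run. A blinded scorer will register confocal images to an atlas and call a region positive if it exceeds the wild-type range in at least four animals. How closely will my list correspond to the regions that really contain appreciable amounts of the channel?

Anti-GFP detects the tag, so could the signal be EYFP without the channel? In Ai32, EYFP is fused to the C-terminus of ChR2, with no IRES or 2A sequence, so transcripts escaping the stop cassette encode the whole fusion. Misleading you would require a tag-only fragment to accumulate across a region while the channel disappeared, and there is little reason to expect that. Autofluorescence and nonspecific binding are shared by your wild-types, and requiring four of five animals excludes sporadic signal.

Your list should closely match the regions containing appreciable ChR2-EYFP, including those where it sits in axons from distant cell bodies.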